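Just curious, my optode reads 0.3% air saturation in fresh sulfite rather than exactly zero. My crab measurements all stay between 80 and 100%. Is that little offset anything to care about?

No, that's a perfectly good zero. A reading of 0.3% air saturation in sulfite is within the normal range for an optode, and it can reflect a slight calibration mismatch or a trace of residual oxygen.

Assuming your 100% point is right, the error shrinks as you approach it, so it amounts to roughly 0.06 percentage points at 80% saturation. Respiration rates would shift by only about 0.3%, far less than the variation between crabs.

In your range, the air-saturated calibration matters much more, so do that at the experimental temperature, with the correct salinity and barometric pressure entered, and carry on measuring.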